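Potassium calibration is meant to turn a dye's brightness into a cell's voltage change. Each calibration voltage is calculated from assumed ion permeabilities. If those for sodium and chloride are too high, the voltage span comes out too small and the dye seems too responsive, however smooth the curve. In general, a fitted quantity can conceal a faulty input by shifting to accommodate it.

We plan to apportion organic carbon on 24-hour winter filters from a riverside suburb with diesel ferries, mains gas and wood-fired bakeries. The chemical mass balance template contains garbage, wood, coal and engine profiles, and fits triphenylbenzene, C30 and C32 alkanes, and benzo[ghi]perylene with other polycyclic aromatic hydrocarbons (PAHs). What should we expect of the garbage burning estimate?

The template contains a value that nobody has measured, since an absent source is a source set to zero. Other terms will adjust around that value. Zero gas corresponds to the borrowed permeabilities, and garbage carbon to the dye's apparent sensitivity. Expect garbage to run high and the accounting to look more complete than it is.

Triphenylbenzene does not prevent this. On limited evidence, omitting gas worth 1–2% of organic carbon can raise garbage 1.3–1.7-fold while barely altering R² or χ², probably because gas supplies a disproportionate amount of PAH. Proceed as follows.

1. Add natural gas to the base run, even though it has no unique tracer.
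2. Repeat without gas, keeping all other settings.
3. Compare every source and the triphenylbenzene residual, giving no credit for lower unapportioned carbon.
4. Report the estimate with gas included, together with its sensitivity range.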